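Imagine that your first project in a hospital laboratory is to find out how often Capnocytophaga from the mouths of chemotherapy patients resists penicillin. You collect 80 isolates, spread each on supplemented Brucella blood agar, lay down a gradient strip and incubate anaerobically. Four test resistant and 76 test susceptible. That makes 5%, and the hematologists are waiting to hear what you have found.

Which isolates would you check before answering? Most people choose the four. I want you to go after the 76, because in these organisms strips tend to read the penicillin minimum inhibitory concentration, the MIC, too low. You could be missing half the resistance or more, and everything you missed is labeled susceptible. A confidence interval won't rescue you, since it covers sampling error and leaves this bias untouched.

So retest by agar dilution, taking the four plus all 76 or a random selection of them. Pour Brucella agar with 5% sheep blood, hemin and vitamin K, with penicillin in doubling steps across the breakpoint. Put about 100,000 colony-forming units in each spot and run reference strains alongside. Read after 48 hours without oxygen, waiting longer only if the drug-free controls grow poorly.

Now compare the methods at the same breakpoint. You want at least 90% of MICs within one doubling dilution and at least 90% of categories matching. Look at whether the mismatches just straddle the breakpoint. Then ask what fraction of the isolates resistant by agar dilution were called susceptible by strip. That is your very major error rate, and it should be 3% at most. Don't divide by all 80, or you will flatter the strip.

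Tell the hematologists the agar dilution rate. If you sampled, it is p + (1 − p)q, with p the confirmed strip-resistant fraction and q the resistant fraction among the susceptibles you retested. You cannot borrow a correction factor, because the evidence is slim and supports the direction better than the size.

What if you can't get agar dilution? A nitrocefin test for beta-lactamase is a reasonable cross-check, though a negative doesn't rule out resistance. Report four of 80 by strip, with its interval, and say that the susceptible results are unconfirmed and resistance may be considerably more common.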